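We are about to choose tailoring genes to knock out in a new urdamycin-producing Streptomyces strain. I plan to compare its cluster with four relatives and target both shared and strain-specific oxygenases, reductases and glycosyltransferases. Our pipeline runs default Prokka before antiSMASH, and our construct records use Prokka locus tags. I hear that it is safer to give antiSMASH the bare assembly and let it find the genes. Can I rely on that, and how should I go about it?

Yes, it reliably avoids one particular error. By default, Prokka deletes coding sequences that overlap a predicted RNA, even when that RNA is a short tRNA on the opposite strand. antiSMASH then works from the incomplete list. In your strain, a tailoring gene could miss the shortlist altogether. In a relative, the omission would make a shared gene look unique to you. When antiSMASH calls genes from the DNA, Prokka's rule is never applied, and those genes return.

1. Collect unannotated FASTA assemblies for all five strains. The relatives need this as much as yours does.

2. Run each into its own directory: `antismash --taxon bacteria --genefinding-tool prodigal --output-dir urd_new urd_new.fasta`.

3. Pair genes across the clusters by protein similarity and gene order.

4. Wherever a gene still seems absent, search that assembly with tblastn, using a relative's protein as the query, before accepting the absence.

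5. Transfer your locus tags by coordinates and strand. Give new identifiers to genes without a Prokka counterpart.

6. Compare the new cluster with the Prokka-based result by coordinates, watching for a gene-sized gap that holds only a tRNA. If the lists agree, your old annotation is unaffected in that region.

7. Record any gene that has close homologues and appears only in the FASTA run as present, and flag the conflict. An overlapping tRNA might be spurious if it lies opposite the gene, has mismatched stems and has more typical counterparts elsewhere in the genome. Prokka drops the gene either way, so you can count it without resolving that.

A recovered reading frame does not establish that the enzyme is active, which is a question for your mutants and their metabolite profiles. Pick the targets from the FASTA-based comparison, and include any recovered tailoring gene among the candidates.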